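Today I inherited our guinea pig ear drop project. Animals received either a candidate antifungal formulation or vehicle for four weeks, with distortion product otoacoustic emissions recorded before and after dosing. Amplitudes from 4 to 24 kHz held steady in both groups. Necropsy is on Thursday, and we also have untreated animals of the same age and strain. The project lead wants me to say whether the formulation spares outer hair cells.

I must secure the recorded cochleae on Thursday and count cells along their whole length. "Spares" is a claim about survival, which nobody has measured. Aging mice can retain nearly youthful emissions despite losing around half to three quarters of the outer hair cells at the corresponding place. That evidence is narrow, from males of one strain, and may not carry over to guinea pigs or drug injury. It does mean I should check before equating steady amplitudes with intact rows.

First, I will reserve treated, vehicle and untreated ears. An aging question would need young, intermediate and old tissue, but here matched controls supply the reference. They must share a strain, since starting densities vary.

Second, I will label whole mounts with phalloidin and an antibody to myosin VI.

Third, I will choose fields from apex to base, logging distance from the apex and covering every frequency place in the report. Well-hearing mice can lose apical cells first, so their lower frequencies may be the most misleading. A drug could produce another pattern, and I cannot let any turn represent the rest.

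Fourth, I will score inner and outer hair cells separately over 100 micrometers, with more fields wherever damage is patchy.

Fifth, I will calculate percent survival as 100 × treated density / mean untreated density at the same place, and repeat this for vehicle ears.

Sixth, I will compare survival with amplitude change, frequency by frequency. A mismatch sends me back to the map and neighboring fields, but confirmed low counts stand. The survivors, or cells farther toward the base, might be supplying the signal. I will add lower stimulus levels before necropsy and save some opposite ears for scanning electron microscopy of the bundles.

If histology falls through, I can report only stable amplitudes at the levels used, with survival unassessed and substantial loss still possible.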